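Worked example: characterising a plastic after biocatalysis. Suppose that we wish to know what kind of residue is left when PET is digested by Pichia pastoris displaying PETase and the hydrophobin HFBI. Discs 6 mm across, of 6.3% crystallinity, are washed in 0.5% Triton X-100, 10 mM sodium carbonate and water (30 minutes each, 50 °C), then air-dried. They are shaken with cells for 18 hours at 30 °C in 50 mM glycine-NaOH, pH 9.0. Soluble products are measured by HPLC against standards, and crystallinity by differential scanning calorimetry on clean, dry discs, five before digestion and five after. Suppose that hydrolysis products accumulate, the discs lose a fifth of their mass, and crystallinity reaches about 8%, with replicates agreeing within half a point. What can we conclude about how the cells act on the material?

Let's put 100 mg of PET on the board, of which 6.3 mg is crystalline and 93.7 mg amorphous. If we remove 20 mg indiscriminately, crystallinity stays at 6.3%. If we remove only amorphous material, we have 6.3 mg in 80 mg, or 7.9%. That matches the observation, and the HPLC products tell us that hydrolysis is taking place.

Now suppose that this reading proved wrong despite the tidy replicates. Where would we look? A before-and-after comparison cannot separate digestion from soaking, so perhaps the chains crystallised in warm liquid. We would need that to supply most of the 1.7-point rise. But crystallisation requires chain mobility, and PET's glass transition is roughly 70 to 80 °C dry and perhaps 60 °C wet. At 30 °C, the bulk stays glassy for the whole 18 hours. The 50 °C washes come closer, but they are brief and precede both sets of measurements. A buffer-only disc would confirm this, and we should expect it to be unchanged.

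Could the calorimetry mislead us instead? We obtain low crystallinities by subtracting cold crystallisation from melting, and our rise is only roughly 2.4 J/g. Still, it is over three times the replicate spread, and with clean, dry discs, individually weighed and integrated alike, we have no particular reason to expect a bias that large in one group. The precision does stop us from claiming that no crystalline material was lost at all.

So we can conclude that the cells hydrolyse PET and preferentially remove its amorphous material, leaving a residue slightly enriched in the crystallites already present. Crystalline mass is about 6.3 mg before and 6.4 mg after, unchanged within error. We have no need to invoke new crystallisation, and no evidence that the cells appreciably digest the crystalline fraction under these conditions.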